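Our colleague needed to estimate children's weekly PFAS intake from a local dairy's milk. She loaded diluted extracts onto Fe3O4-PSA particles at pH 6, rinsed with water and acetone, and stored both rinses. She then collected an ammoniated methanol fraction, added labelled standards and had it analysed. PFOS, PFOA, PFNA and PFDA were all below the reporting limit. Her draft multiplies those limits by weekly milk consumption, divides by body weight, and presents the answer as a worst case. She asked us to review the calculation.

The estimate cannot yet be called a worst case, because the PFAS are probably in the stored acetone. A weak anion-exchange cartridge would have retained them until the ammonia step, but these particles give up long-chain PFAS to plain acetone within about 30 seconds. Her standards went in afterwards and could not reveal that loss.

She should add labelled standards to the acetone, evaporate it nearly to dryness under nitrogen and redissolve it in 200 µL of methanol. It should travel in fluoropolymer-free polypropylene vials, with a warning that fat may be present.

Since the distribution among fractions is inferred from limited evidence, she should also take blanks and spiked milk through her exact sequence. With standards added after elution, each fraction's percentage recovery is 100 × (found − unspiked) / added, allowing for the aliquot. This shows where the analytes went and how much the whole procedure loses.

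Only then should she calculate intake as recovery-corrected concentration × weekly consumption / body weight. Until that is done, her non-detects offer families no reassurance.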